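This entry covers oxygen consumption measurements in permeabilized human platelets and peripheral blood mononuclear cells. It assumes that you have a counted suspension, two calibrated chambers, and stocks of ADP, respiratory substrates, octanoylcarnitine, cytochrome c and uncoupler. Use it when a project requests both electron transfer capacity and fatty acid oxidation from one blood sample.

Piling every fuel into one uncoupled chamber is customary, but 0.5 mM octanoylcarnitine can reduce flux on NADH-linked substrates, with or without succinate.

1. Determine capacity with pyruvate, malate, glutamate, succinate and titrated uncoupler. Exclude octanoylcarnitine to avoid an underestimate.
2. Give a second, coupled chamber ADP and 0.1 mM malate to establish background respiration.
3. Add octanoylcarnitine there, then cytochrome c. Subtract the background to isolate fatty acid oxidation.
4. Test a late octanoylcarnitine injection against vehicle on spare uncoupled cells, because evidence for the inhibition is sparse.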